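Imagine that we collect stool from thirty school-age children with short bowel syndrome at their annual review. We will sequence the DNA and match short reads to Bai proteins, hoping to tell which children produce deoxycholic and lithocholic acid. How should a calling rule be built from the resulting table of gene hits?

A hit records sequence resemblance, so it marks production only if non-producers lack it. In such children, baiA, baiB, baiCD, baiF and baiH appear even with almost no product, so their agreement cannot decide the call.

Hits also depend on references. Narrow ones miss divergent carriers, and slack thresholds can admit baiE-like genes outside complete operons, so diversify the references. Some carriers lack baiG or baiI, so these can only support a call.

That leaves baiE to try first. Compare every gene with measured bile acids, including non-producers, and adopt baiE if it tracks them.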